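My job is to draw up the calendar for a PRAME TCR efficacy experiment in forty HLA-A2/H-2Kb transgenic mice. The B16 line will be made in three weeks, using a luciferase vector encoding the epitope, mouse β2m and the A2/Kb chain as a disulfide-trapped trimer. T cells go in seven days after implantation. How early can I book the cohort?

Every date hangs on a design that was proven in other molecules working first time in a hybrid. Such borrowing can fail completely, so having cells ready isn't the same as having targets ready.

This particular chimera, with mouse β2m and either the trap or Y84A, can be invisible to an otherwise effective TCR. No one knows why. I could use forty mice and wrongly report no efficacy.

I'll order the better-supported version now, with human β2m, native Y84, H74L and no cysteine in the peptide linker. Which alteration matters is unsettled, and success with one epitope doesn't guarantee mine. The calendar therefore gets a validation stage: T cells against pulsed targets, surface staining for human β2m, then killing and cytokines against cognate and irrelevant trimers. I'll book the cohort after seeing a specific response and comparing engineered with parental tumor growth.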